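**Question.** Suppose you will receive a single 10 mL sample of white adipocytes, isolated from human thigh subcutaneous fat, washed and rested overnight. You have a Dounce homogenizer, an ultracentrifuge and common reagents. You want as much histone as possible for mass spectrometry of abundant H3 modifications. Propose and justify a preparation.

**Model answer.** The sample is irreplaceable, and most of its bulk is easily separated from the target. In such cases, preliminary purification can sacrifice much product for little extra purity.

The conventional preliminary here is nuclear isolation. Yet fat floats away regardless, acid precipitates most nonbasic proteins, and cytoplasmic protein is probably scant. Limited evidence indicates that preparing adipocyte nuclei can forfeit half or more of the yield, by an unknown mechanism.

The cells should therefore be extracted whole. Drain them, add about one volume of 0.33 M sulfuric acid as a starting ratio, and immediately apply five Dounce strokes. Spin for 10 minutes at 250 × g and remove the oil. Recombine pellet and aqueous layer, since either may hold histones. At 4°C, rotate for 2 hours and spin for an hour at 100,000 × g. Precipitate the supernatant with 25% trichloroacetic acid, expecting 80–140 µg that is roughly 60–70% histone.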